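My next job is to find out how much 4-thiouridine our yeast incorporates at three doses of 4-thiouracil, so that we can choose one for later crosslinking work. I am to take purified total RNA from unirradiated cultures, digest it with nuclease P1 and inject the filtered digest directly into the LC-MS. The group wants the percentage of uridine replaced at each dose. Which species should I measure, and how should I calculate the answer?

Seeing P1 and 4-thiouracil together reminds me of peptide crosslink searches. When labelled yeast is irradiated at 350 nm, digested extensively with P1 and enriched on TiO₂, the adduct identified most often has two phosphates, so +385.9916 Da needs searching next to +306.0253 Da.

But that concerns nucleotides joined to peptides. My RNA is purified and never crosslinked, and I am measuring free nucleotides. P1 turns ordinary RNA into 5′-monophosphates, so the usual targets are correct.

1. I'll take equal amounts of RNA from replicate cultures at each dose, plus an unlabelled culture to show the background. I'll shield everything from light, because the thiolated base is photoreactive.

2. I'll heat and chill the RNA to loosen its structure, then digest it in mildly acidic buffer with zinc. A longer incubation of one aliquot will tell me whether nucleotide release has reached a plateau.

3. I'll monitor UMP and intact 4-thio-UMP in negative mode, at about m/z 323.03 and 339.01. There is no H₂S loss to subtract, since no crosslink has formed. Authentic standards will confirm the retention times, and I'll make sure CMP separates from UMP so that its isotope peak cannot interfere.

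4. I'll prepare a calibration curve for each compound, because their responses need not be equal. Spiking a digest will reveal ion suppression, and I'll dilute as needed to keep the abundant UMP within range.

5. I'll convert peak areas to molar amounts and calculate the percentage replaced as 100 × 4-thio-UMP / (4-thio-UMP + UMP).

6. I'll plot that percentage against dose alongside the growth of each culture, so that we can weigh labelling against any slowing of the cells.

Nothing here calls for an extra adduct mass or a protein phosphatase control. I will quantify the two monophosphates and report incorporation from those.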